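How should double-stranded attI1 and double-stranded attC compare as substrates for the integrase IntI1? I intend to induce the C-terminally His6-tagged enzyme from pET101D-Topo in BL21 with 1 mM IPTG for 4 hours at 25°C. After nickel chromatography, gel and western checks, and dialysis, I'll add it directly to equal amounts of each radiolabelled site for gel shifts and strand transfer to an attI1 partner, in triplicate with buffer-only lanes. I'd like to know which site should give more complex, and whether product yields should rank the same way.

Let's draw what the enzyme recognises at each site. At attI1 we have a duplex carrying a core site and two adjacent direct repeats, all of which bind IntI1. At attC, recognition depends on the bottom strand folding into a hairpin with protruding extrahelical bases. When we pair that strand with its complement, those features disappear, so equal amounts of DNA give us very unequal amounts of recognisable site.

Could our attC fold anyway? A linear duplex has no supercoiling to drive cruciform extrusion, and we have no denaturation step before adding enzyme. Leftover single strands could give a faint signal, but they would need to be a substantial share of the probe to rival attI1, and we would probably see that in the buffer-only lanes.

We might also wonder about the tag, since the catalytic tyrosine and some subunit contacts lie towards the C terminus. It could lower overall activity, but both reactions use the same protein and chemistry. To reverse the ranking, it would have to cripple attI1 recombination selectively, which is unlikely when both reactions need an attI1 partner.

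So we should expect clearly more complex with attI1, probably as several shifted bands, and little or none with duplex attC. Product should rank the same way, with a modest attI1 × attI1 yield and less, possibly none detectable, from attC. That ranking applies to duplex substrates: in cells, where attC can fold, attI1 × attC is the favoured reaction.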